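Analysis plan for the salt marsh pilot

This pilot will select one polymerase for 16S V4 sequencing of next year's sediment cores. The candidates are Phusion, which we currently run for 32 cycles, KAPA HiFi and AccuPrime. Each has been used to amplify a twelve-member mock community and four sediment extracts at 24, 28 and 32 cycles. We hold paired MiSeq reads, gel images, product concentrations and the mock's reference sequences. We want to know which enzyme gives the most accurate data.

The primary outcome will be the percentage of chimeric mock reads. Ranking by base accuracy would overlook these molecules, which form when partial products extend on another organism's gene. Enzymes of similar fidelity can differ severalfold in this respect. Denoising lowers base errors about tenfold, but software leaves many chimeras behind.

For each enzyme and cycle number, we will do the following.

1. We will construct all two-parent chimeras from the references and flag any read that fits one at least three bases better than it fits any reference.
2. We will report 100 times the flagged count divided by the total count.
3. We will calculate raw and denoised base error rates from the remaining reads.
4. We will record the share of flagged reads that our routine caller recognises.

We will favour the enzyme with the fewest chimeras, provided its denoised errors and sediment yields are acceptable, and adopt its lowest workable cycle number. The ranking will apply to these buffers and programmes, and any change will require a new quality baseline.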